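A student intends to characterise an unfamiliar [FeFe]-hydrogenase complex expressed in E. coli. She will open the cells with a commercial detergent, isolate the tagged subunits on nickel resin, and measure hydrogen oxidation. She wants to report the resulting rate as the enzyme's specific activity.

Would a good protein yield justify trusting that rate?

No. Caldanaerobacter HydABCD remains purifiable after B-PER extraction, yet has less than a fortieth of the dye activity obtained by sonication with DTT and FMN. The detergent could be harming it, or an hour at room temperature without those additives could allow oxidation or cofactor loss.

How can she find out whether her complex is affected?

She should treat half a pellet as planned and put half through the complete sonication procedure, in Tris, salt and imidazole buffer containing 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Each needs nitrogen-saturated buffer and argon flushing. She then compares the cleared extracts for benzyl viologen reduction per milligram under hydrogen, correcting with nitrogen controls.

Which preparation should supply her reported value?

She should first try buffers with and without fresh dithionite, if her resin allows, since certain hydrogenases are thought to keep better with it. She should then use the entire sonication procedure if detergent clearly lags, or else keep detergent and confirm that the purified enzyme remains active.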